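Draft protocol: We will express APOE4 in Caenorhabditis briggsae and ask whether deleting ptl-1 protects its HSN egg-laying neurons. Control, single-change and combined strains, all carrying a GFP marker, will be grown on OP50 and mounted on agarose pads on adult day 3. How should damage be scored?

Comments: Young neurons may be impaired without disintegrating, and a score requiring that further step undercounts. Foamy virus reporters similarly overlook infected cells in which the viral activator stays off. Counting only broken neurons could conceal both injury and protection.

In C. elegans, breakdown appears inconsistently, whereas kinked, hooked or elongated proximal axons, despite resembling guidance errors, accumulate in adults and track dysfunction and ptl-1 rescue. That is only a lead for C. briggsae, so test it:

1. Sterilise imaging groups with FUdR from mid-to-late L4.
2. Learn normal paths from controls, then score L4, day 1 and day 3.
3. Disregard soma size, which the deletion alone may change.
4. Record blebbing, beading and loss separately, confirming absences by Nomarski optics.
5. Keep readouts that rank strains as internal hatching does in unsterilised siblings.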